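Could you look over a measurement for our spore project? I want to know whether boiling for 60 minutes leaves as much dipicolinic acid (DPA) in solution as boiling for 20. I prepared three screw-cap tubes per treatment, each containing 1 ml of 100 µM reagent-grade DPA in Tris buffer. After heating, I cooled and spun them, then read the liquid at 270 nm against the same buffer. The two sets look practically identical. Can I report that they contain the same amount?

Most people would compare the A270 values against the buffer blank, and that is the right approach here.

That reading becomes unreliable in spore extracts, where nucleotides, proteins and other compounds can absorb strongly even when DPA is nearly absent. Such samples call for an unboiled partner from each preparation and confirmation with terbium. Your tubes contain only purified DPA and buffer, so there is no spore material to contribute absorbance, and your blank already accounts for everything besides the analyte.

You can finish the analysis in the ordinary way.

1. Check that the tubes kept their volume, since evaporation would concentrate the solution. Mix each one after spinning down the condensate.
2. Use a quartz or other UV-transparent cuvette, and zero the instrument with the batch of Tris buffer used for the samples.
3. Dilute your DPA stock in that buffer to make standards at 0, 25, 50, 100 and 150 µM. Read standards and samples at room temperature.
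4. Fit a straight line to the standards and make sure your samples fall within its linear range.
5. Calculate each tube's concentration as (A270 − intercept) / slope, multiplying by any dilution factor.
6. Report the mean and spread for each heating time, along with the difference between means and its confidence interval. Compare that interval with the largest loss you would accept in your work.

If the interval excludes a loss large enough to matter, you can state that the two boiling times leave the same DPA concentration within the precision of your measurement. Describe the result as applying to DPA in this buffer. You need no further assay to answer that question.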